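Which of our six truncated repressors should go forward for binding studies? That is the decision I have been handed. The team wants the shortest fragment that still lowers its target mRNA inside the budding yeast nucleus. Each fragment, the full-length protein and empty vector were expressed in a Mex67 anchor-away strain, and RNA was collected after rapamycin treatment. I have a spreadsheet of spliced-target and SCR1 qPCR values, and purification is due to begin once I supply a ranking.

Before ranking anything, I need to see how much spliced target the empty vector retained. Anchoring Mex67 away traps mRNA where the nuclear exosome can degrade it. If the control is close to the detection limit, active and inactive fragments will look alike, and we could purify the wrong one.

If the target stayed abundant, I can use the spreadsheet. Otherwise I will delete RRP6 in this strain and repeat the panel. First I will follow empty-vector cells after adding rapamycin, choosing the earliest harvest at which old cytoplasmic RNA is mostly gone and the remaining signal could reveal a severalfold decrease. Each fragment then gets a score of 1 − S(fragment)/S(vector), with S being spliced RNA over SCR1 under identical conditions. Untreated samples will show how much repression preceded the block.

The evidence for this fix is thin and mixed across labs, and applying it to anchor-away is an inference. I will nominate a fragment only after confirming that the RNA stays nuclear, the deletion raises the control, and the full-length protein pushes it back down.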